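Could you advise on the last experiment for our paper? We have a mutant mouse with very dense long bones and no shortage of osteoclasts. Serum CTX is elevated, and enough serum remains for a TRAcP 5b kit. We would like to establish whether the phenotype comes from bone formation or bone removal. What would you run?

I would run a resorption assay on cultured osteoclasts. Serum CTX can be more than double normal even when these cells scarcely function. The kit offers supporting evidence at best, because a mutation that stops resorption may also reduce TRAP release.

1. Scan the marrow space. If it is filled with bone, harvest spleens early from roughly six mutants and six littermates.
2. Plate one million splenocytes per well in 24-well format with M-CSF at 25 ng/ml and RANKL at 50 ng/ml. Feed every two days.
3. Stop mineral-coated wells on day seven. Keep bone slices longer and assay their medium for CTX.
4. Remove cells with 10% bleach. Normalize each animal's resorption to multinucleated TRAP-positive cells in matching wells.
5. Compare the mutant/wild-type ratio's confidence interval with a threshold chosen in advance from wild-type variation.

Provided osteoclasts form, an interval below the threshold establishes defective resorption. One crossing it calls for more animals. One above it on bone shows intrinsically competent cells, but a formation claim still requires evidence such as calcein labeling.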